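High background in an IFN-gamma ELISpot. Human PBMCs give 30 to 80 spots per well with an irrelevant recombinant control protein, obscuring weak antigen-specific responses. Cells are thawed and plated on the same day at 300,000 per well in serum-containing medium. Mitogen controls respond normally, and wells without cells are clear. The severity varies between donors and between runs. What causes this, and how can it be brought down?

The likeliest cause is endotoxin or other bacterial material in the control protein, particularly if it was made in E. coli. This stimulates monocytes to drive IFN-gamma release from NK and T cells, with considerable donor variation. Freshly thawed, stressed cells come next, followed by a stimulatory serum lot.

One plate should separate these. Using two high-background donors, compare medium alone with control protein, in rested and unrested cells, in current and serum-free medium, all in triplicate.

If spots depend on the protein, test it and the antigen for endotoxin, aiming below 0.1 EU/ml in the well. Replace or clean contaminated preparations. Overlapping peptide pools at 1 to 2 µg/ml per peptide, with a matched DMSO control, are the best fallback because they also avoid T cell responses to residual bacterial proteins.

If medium alone is high, thaw with DNase, wash twice and rest overnight at about 2 million cells per ml in loosely capped polypropylene tubes. Wash and recount before plating, looking for viability above 85%. If serum-free medium helps, adopt it or reserve a screened lot of human AB serum.

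Fewer than about 10 spots per well is a reasonable target. Keep 300,000 cells per well initially, since plating fewer also sacrifices weak responses, and include a reference donor in every run.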